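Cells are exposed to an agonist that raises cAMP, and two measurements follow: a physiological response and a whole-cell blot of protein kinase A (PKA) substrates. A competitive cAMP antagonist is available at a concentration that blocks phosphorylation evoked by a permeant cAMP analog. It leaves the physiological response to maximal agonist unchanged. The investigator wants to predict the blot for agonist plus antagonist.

Start with what each measurement counts. Let aᵢ be the activity of PKA pool i and wᵢ its contribution to antibody signal. The blot is approximately B = basal + Σwᵢaᵢ. A function may instead depend on one pool and saturate, as in the simple model F = Fmax × a₁/(K + a₁).

Now let the antagonist lower these activities. B falls whenever any contributing pool loses activity, whereas F barely moves while a₁ stays well above K. An unchanged F therefore cannot imply an unchanged B.

Nor need B fall to basal. The antagonist competes with cAMP, and high concentrations near receptors may sustain some pools even when an analog's effect is abolished. The starting prediction is thus partial loss of receptor-evoked bands.

To test it, choose agonist and analog doses giving similar phosphorylation. For each, calculate inhibition as 1 − ΔB(with antagonist)/ΔB(without), where ΔB is the rise over basal. Measure F across a full agonist curve, looking for a rightward shift. Local saturation is an inference from limited evidence, and a function with little reserve may follow the blot.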